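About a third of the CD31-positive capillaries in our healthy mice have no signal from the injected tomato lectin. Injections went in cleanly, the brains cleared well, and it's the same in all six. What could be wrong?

Possibly nothing you did. Injected tomato lectin can leave this much of the mouse brain vasculature unlabeled even when delivery goes well. Nearly all capillaries in healthy brain are perfused, so don't read the gaps as absent flow. How complete the labeling gets may depend on the protocol, so check the fixable causes.

1. Too little lectin may be binding. Capillaries can drop below detection while larger vessels remain visible. Use about 100 µL at 1 mg/mL intravenously from a fresh vial, and allow five minutes of circulation before perfusing.
2. Clearing may be stripping or quenching it. Keep the PBS flush brief, follow with 4% PFA, postfix overnight, and shorten delipidation where you can.
3. The imaging may be missing it. Green conjugates suffer most from autofluorescence and attenuation with depth, so use DyLight 649 and inspect raw images before thresholding.
4. Some CD31 objects may be artifacts. Check that they form connected tubes and are absent from a no-primary control.

The quickest test is to section some uncleared tissue from an injected mouse, stain for CD31 and image by confocal. Near-complete overlap implicates clearing or volume imaging, and gaps that worsen with depth favor imaging. If the sections also have gaps, apply lectin in another color directly to them. Labeling of the missing capillaries then points to dose, delivery or the limits of intravascular labeling.

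For vessel anatomy, your existing CD31 data should still be usable. If you need perfusion status and lectin remains unreliable, try a fill, which shows patency. A cold-perfused fluorescent dextran-acrylamide cast can label nearly the whole network, but check it against CD31 after your processing. Fluorescent albumin gelatin is another option, though it can reduce GFAP staining if you also study astrocytes.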